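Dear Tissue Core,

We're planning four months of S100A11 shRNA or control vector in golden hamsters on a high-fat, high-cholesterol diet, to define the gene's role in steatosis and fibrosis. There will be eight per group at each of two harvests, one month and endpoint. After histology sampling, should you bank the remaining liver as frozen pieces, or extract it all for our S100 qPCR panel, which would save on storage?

Dear colleagues,

Extracting everything would leave RNA as your only evidence of what a lengthy knockdown has removed. Cells can end up with less of a protein while making just as much of its transcript, so an unintended loss could shape your histology and leave no trace in the material you kept.

There is a specific reason to care. In mouse liver, keeping S100A11 suppressed can reduce S100A10 protein, which neither qPCR nor short hepatocyte experiments reliably reveal. Since S100A10 silencing itself eases fibrosis in mice, you might give S100A11 credit that belongs partly to its relative. Whether hamsters share this coupling is unknown. Even the mouse evidence is thin, and groups disagree over whether less S100A10 means more liver fat or less.

Please choose frozen pieces, so that we can check. At both harvests we'll use adjacent pieces from each liver for RT-qPCR and western blots of S100A11 and S100A10, normalized and expressed against your vector controls. We'll first need to confirm that the antibodies tell the two hamster proteins apart.

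If the one-month blots show S100A10 falling, start an S100A10-only knockdown group on the same diet, aiming for similar depletion. Report which way its steatosis goes, and describe your main findings as effects of the shRNA treatment.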